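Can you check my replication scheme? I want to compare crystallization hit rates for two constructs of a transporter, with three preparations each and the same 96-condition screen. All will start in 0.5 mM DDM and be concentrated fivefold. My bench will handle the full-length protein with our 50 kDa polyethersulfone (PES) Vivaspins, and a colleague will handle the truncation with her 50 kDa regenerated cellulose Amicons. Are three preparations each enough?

Before counting preparations, notice that each group has its own kind of filter. Nominally equivalent filters can leave different amounts of an additive behind, and replication only repeats a bias that is tied to the group. Your full-length samples should finish near 0.5 mM free DDM, and the truncated ones near 1.6 mM. Detergent affects crystallization, so you might credit the truncation with a difference made by the concentrator, however many preparations you ran.

Although DDM's 70 kDa micelles outweigh both cutoffs, that comparison doesn't predict retention. Device and starting concentration govern it, in a way that is still unexplained. Dilute DDM runs through 50 kDa PES and accumulates in 50 kDa cellulose, as it does in 30 kDa PES.

Use the 50 kDa Vivaspin for all six, keeping starting DDM and fold concentration fixed. Check it with a buffer-only spin, assaying feed, retentate and filtrate. Crystallization stocks are rich in protein, which binds detergent and may increase retention, so measure DDM in each. With those levels comparable, three preparations each is a reasonable start.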